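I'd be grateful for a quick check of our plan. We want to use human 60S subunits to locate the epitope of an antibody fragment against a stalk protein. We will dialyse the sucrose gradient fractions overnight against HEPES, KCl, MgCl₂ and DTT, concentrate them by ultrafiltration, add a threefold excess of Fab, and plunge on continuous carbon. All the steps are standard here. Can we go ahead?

Your answer lies on an exposed projection of the particle, and your cleanup removes something that may be keeping such projections intact. When a complex loses a stabilising companion in solution, encounters with membranes and air can injure its extremities well before its middle shows anything.

Dialysis will take out the sucrose, and free human 60S subunits are liable to aggregate without it. Even those in a trace of sucrose can have a disordered periphery, despite a carbon film. Surface contact is the likely culprit, though that hasn't been shown. A Fab on a disordered stalk would average away with it, and you might decide that a perfectly good antibody doesn't bind.

Drop the dialysis and carry sucrose through. Dilute the pool sixfold to reach 12% sucrose and 90–100 mM KCl. For a pool at 25%, that takes 9.4% sucrose in the diluent. Concentrate to around 2 µM, then dilute to 200 nM subunits and about 1.2% sucrose for freezing. Count the Fab solution as part of that tenfold dilution, and if you need a different dilution, adjust the sucrose separately. Assess the stalk itself in a map filtered to about 6 Å, whatever the overall resolution. Stalks do have some motion of their own, but if yours is missing, try somewhat more sucrose before blaming either flexibility or the Fab.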